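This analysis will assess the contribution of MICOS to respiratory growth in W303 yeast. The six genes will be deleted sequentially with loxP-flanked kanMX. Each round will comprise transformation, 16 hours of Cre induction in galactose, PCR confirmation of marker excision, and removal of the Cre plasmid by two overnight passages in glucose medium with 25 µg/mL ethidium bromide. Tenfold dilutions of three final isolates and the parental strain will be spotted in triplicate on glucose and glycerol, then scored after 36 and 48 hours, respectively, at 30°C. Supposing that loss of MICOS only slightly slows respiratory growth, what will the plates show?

At face value, a slight respiratory defect should give similar growth on glucose and somewhat smaller mutant colonies on glycerol, with any difference attributed to MICOS.

The plasmid-removal step undoes that reading. Growth in glucose with 25 µg/mL ethidium bromide is a standard way to eliminate yeast mitochondrial DNA, and two overnight passages should convert essentially the whole culture to petites in the first round. All three isolates will inherit that loss, while the untreated parent will not. Petites also grow poorly on galactose, so later Cre inductions may be troublesome.

DAPI staining for mitochondrial nucleoids and failure to restore respiration by mating to a rho-zero tester would confirm the damage. The strains should be rebuilt, losing the plasmid by nonselective growth without ethidium bromide and checking glycerol growth after each round.

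As the plan stands, the parent will grow on both media, while the isolates will form smaller colonies on glucose and fail to grow on glycerol at any dilution. That will reflect loss of functional mitochondrial DNA and reveal nothing about MICOS.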